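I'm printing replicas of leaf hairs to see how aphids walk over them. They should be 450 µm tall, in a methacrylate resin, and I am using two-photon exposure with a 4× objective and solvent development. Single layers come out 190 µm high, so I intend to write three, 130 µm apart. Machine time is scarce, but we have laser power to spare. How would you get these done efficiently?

Spend your first session on 450 µm test blocks, stepping the layer separation from 10 to 130 µm. Develop them normally, view them edge-on, and select the greatest separation that repeatedly leaves them intact and close to target height.

It may be only a fifth of what one layer suggests, though that estimate is untested for your resin. Beyond the limit, even overlapping layers can leave stunted, bent or missing hairs, and brighter or slower writing is unlikely to rescue them. Economise afterwards by scanning faster, confirming that the hairs still survive development.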